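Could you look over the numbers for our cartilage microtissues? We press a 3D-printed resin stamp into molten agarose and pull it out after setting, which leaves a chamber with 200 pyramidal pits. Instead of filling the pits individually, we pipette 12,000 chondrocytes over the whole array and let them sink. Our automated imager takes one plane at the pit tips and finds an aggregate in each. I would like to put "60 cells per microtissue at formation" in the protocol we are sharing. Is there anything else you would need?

Dividing the load by the number of pits is the normal calculation, but it credits the microtissues with every cell, wherever it landed. Your stamp is a solid mold, and pulling it free can scar the sloping faces. Cells catch in those scars despite being unable to adhere to agarose, and most stay for days, above the plane you image. Losses of a tenth to a half are plausible, though the evidence is slim and may not carry over to your geometry. Treat 60 as the highest possible average until you have done the following.

1. Count about ten test loads from a continuously mixed suspension. Divide the mean by 200 for delivery per pit.
2. Most importantly, replace the single plane with stacks running from rim to tip. At a fixed formation time, cover several central and edge pits per casting batch, ideally in a spare array with fluorescent cells.
3. Count everything outside the aggregates, including cells on the ridges. Subtract the mean per pit from delivery per pit to get the average starting number. Divide that by delivery per pit for the fraction collected.
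4. Count nuclei in some newly formed microtissues. This checks the average and shows the spread, since pits share the load unevenly.
5. Put both seeded and measured values in the protocol, with standard deviation, pit count and timing. If essentially nothing lies outside the aggregates, your division holds.

If many cells are stranded, smoothing or coating the stamp may achieve little. Provided you can accept one microtissue per well, try air shaping in a 96-well plate. Add 100 µL of 1.5% agarose at 40 °C, center a flat-tipped needle (260 µm bore) 3 mm above it, and apply filtered 25 °C air at about 10 L/min for 30 seconds. Balance flow against height until a cavity forms without oscillation, then check under the microscope that your chondrocytes settle fully.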